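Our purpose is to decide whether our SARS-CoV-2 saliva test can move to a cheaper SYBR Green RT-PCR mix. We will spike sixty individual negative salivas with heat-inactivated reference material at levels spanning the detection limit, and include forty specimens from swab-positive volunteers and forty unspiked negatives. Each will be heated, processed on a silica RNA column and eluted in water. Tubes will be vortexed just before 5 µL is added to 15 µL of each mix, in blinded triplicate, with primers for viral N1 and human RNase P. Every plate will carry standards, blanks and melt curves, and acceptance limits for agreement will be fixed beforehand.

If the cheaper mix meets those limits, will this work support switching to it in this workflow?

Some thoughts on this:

Saliva is rich in ribonucleases, so the target could be decaying while we handle it, particularly once heat opens the particles. However, column lysis and washing inactivate and remove those enzymes, and both mixes receive the same eluate. Any earlier loss lowers the input to both equally. It might move the apparent detection limit, but our spikes span that region and the comparison remains paired.

The eluate itself could matter if it carried inhibitors that the cheaper enzymes tolerate less well, since it makes up a quarter of each reaction. Purification and elution in water should leave little, and vortexing just before pipetting evens out anything that has settled or concentrated. More importantly, 140 individual specimens processed by the real workflow give any such weakness a fair chance to appear as disagreement.

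During cycling, primers can extend on each other, and SYBR Green will report those products as readily as N1. Human nucleic acid offers further opportunities for mispriming. This would matter most in late cycles, where weak positives appear, but melt curves, blanks and forty negative salivas test for it directly. RNase P also reveals failed extractions or gross inhibition.

Near the limit, molecules arrive in wells at random. At an average of three copies per reaction, about 5% of wells receive none, and at one copy about 37% do. Some discordant wells are therefore inevitable even with identical mixes. Triplicates across sixty spiked specimens help distinguish that scatter from a consistent loss of sensitivity, while the forty volunteer specimens check that performance extends to naturally shed virus. Blinding and fixed limits keep us from explaining away a poor result.

Yes, we can be confident that meeting those limits would support switching to the cheaper mix in this workflow. None of these concerns escapes the design, and we should go ahead as planned.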